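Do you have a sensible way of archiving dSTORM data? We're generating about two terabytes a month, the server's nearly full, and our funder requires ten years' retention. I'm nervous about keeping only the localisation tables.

I'd keep the raw frames in cold storage, since tables alone can't be refitted. You'll accumulate about 240 TB per decade before compression.

- Keep localisation tables, camera calibrations and analysis settings on the backed-up server.
- Compress raw stacks losslessly with Zstandard, which often roughly halves them.
- Move them monthly to institutional tape, with checksums and two copies in separate places, and test a restore yearly.

Without tape, deep cloud archive costs roughly $1 to $2 per TB monthly, plus substantial download fees. If that's too much, ask your funder to approve keeping raw frames only for published work and a representative subset. Archiving finished projects first will free space fastest.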